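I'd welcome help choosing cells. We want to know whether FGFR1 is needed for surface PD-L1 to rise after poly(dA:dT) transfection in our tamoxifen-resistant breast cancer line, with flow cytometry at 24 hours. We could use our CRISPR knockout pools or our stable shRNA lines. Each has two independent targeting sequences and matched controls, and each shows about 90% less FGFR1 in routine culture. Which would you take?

Off-target effects are what people usually weigh here, but two independent sequences give you a check on those either way.

I'd ask how each loss is maintained. One is a permanent change, while the other needs a cellular process to keep winning against continued production. Two such methods can look identical at rest and part ways under treatment, and the one that gives way will understate the effect.

Your shRNA cells still have working FGFR1 genes. If expression recovered after transfection, PD-L1 might rise just as it does in controls, and you'd call FGFR1 dispensable without having tested its absence.

Poly(dA:dT) can bring shRNA-silenced FGFR1 mRNA part or all of the way back by 24 hours, even though it doesn't raise the transcript in control cells. That rests on limited evidence, with no established mechanism and no demonstration of protein recovery, so your hairpins may hold. Still, it's the same stimulus and interval that you intend to use.

Take the knockout pools, whose disrupted alleles don't depend on continued silencing. If you also run the shRNA lines, plate sister wells of control and knockdown cells, mock-treated and transfected, and collect RNA and protein when you stain. Compare FGFR1 between the two transfected groups before reading anything into unchanged PD-L1. If that gap has closed, let the knockouts decide.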